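Bird pathologists examine tissue sections to name a parasite's stage. They recognise one giant stage of Leucocytozoon by its capsule, but a blood vessel packed with small stages looks much the same, and can inflate the count.

Materials scientists size gel pores by distance to the nearest solid. Their software takes a droplet stranded inside a pore for a wall, so the pore reads too small. Both measurements trust an outline to establish identity.

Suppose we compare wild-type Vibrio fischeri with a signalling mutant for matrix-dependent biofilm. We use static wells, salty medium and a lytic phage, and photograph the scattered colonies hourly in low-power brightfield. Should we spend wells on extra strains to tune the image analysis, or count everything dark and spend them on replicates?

Here darkness is our outline, and anything else that casts it will be counted. Our packed vessel would be a clump of cells without matrix. In Vibrio cholerae, phage lysis produces large clumps in matrix-deficient strains but not in wild type. If that happens here, the error runs opposite to the gel's: the mutant reads high, and its defect fades.

So take the first course. Grow a mutant lacking matrix synthesis genes, with and without phage, throughout the run. If it forms objects larger than true colonies, set a maximum area between the two and apply it everywhere. In fresh infected wells, that strain should score near zero while wild-type colonies remain.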